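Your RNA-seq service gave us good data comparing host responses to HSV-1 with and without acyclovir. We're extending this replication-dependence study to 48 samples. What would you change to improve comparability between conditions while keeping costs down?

The best savings usually come from cheaper libraries and fewer time points, while comparability depends mostly on matched infections and balanced batches. I don't have your earlier run details, so I'm assuming that host gene expression is the main readout.

1. Use a balanced design. Mock and infected cells, each with vehicle or acyclovir, at three times with four independent replicates gives 48 samples. Sampling at 4, 8 and 12 hours is a reasonable start.

2. Standardize the infections. Use one virus stock, a narrow passage range and your previous MOI and drug dose, typically MOI 5 to 10 and 50 to 100 micromolar. Confirm the block by genome qPCR before paying for libraries.

3. Process each complete replicate together. Randomize plate positions, use unique dual indexes and sequence all libraries across the same lanes. If you want to link the studies, include a few original RNA samples.

4. Budget by host reads. Viral RNA can dominate late untreated samples, so equal total depth shortchanges them. Use your earlier viral fractions or a shallow run to pool for about 20 million host read pairs each.

5. Keep the same library chemistry if you plan to combine datasets. Otherwise, stranded poly(A) libraries are a good default. Three-prime counting at about 5 million host reads is cheaper, but HSV-1 disrupts transcription termination, which complicates those counts. Pay for rRNA depletion if readthrough or nonpolyadenylated RNA matters.

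6. Add ERCC spike-ins in proportion to cell number at lysis. Standard normalization hides global host shutoff, which may differ with acyclovir. Report total viral RNA in each condition as viral reads per million spike-in reads. For relative comparisons, calculate size factors from host genes only.

7. Test the interaction between infection and drug at each time, with replicate as a blocking factor. Inspect coverage for top hits, since upstream readthrough can mimic induction.

If money is tight, drop a time point before cutting replicates or drug-only controls. Validate key hits by qPCR with PAA or a polymerase-null virus, remembering that both, like acyclovir, reduce templates and may abolish a response simply by lowering total viral RNA. Before calling a hit replication dependent, also test an ICP4 mutant, which doesn't replicate but overproduces immediate-early transcripts. A response with flat genome counts shows that replication isn't strictly required. No response remains ambiguous unless viral RNA reaches the level of infections that do trigger it.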